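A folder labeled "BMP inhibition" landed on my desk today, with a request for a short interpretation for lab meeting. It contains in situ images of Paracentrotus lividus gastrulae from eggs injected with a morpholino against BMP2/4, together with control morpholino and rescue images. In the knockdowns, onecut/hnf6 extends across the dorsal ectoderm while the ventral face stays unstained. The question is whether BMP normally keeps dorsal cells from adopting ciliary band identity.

How was the pathway inhibited? I ask because Smad6 overexpression often goes by this same label, and at high mRNA doses it suppresses Nodal targets as well. With that reagent, I would have to establish what the dose had blocked before attributing the pattern to BMP.

These embryos received a BMP2/4 morpholino. It reduces production of the ligand, which lies downstream of Nodal, and introduces no excess inhibitory Smad. The concern does not apply, and the Smad6 concentration limits have no bearing on this folder.

I can read the images in the ordinary way. Dorsal cells have lost the signal that represses ciliary band identity, so they express onecut/hnf6. Ventral cells still receive Nodal and keep it off, which fits their clear appearance. I will review the control and rescue panels as for any morpholino, and place stage-matched embryos side by side in the same orientation. Provided those controls are sound, my slide will say that BMP2/4 is required to exclude ciliary band identity from the dorsal ectoderm.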